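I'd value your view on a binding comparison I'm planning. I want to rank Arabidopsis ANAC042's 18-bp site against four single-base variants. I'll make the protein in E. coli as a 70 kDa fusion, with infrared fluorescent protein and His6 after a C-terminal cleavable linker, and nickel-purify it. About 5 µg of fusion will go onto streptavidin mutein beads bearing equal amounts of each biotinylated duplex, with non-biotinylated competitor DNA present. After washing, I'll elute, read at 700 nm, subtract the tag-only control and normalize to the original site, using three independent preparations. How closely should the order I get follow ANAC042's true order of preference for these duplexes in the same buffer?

I start with what emits at 700 nm, which is biliverdin bound to the infrared protein. Ordinary E. coli supplies essentially none, so the fusion needs the usual biliverdin addition or heme oxygenase coexpression. Without it, every eluate would look like a nonbinder. Partial loading, however, scales all five signals equally within a preparation and cancels on normalization.

Could the bulky tag distort preference? It would have to affect duplexes differing by one base unequally. The NAC DNA-binding domain is N-terminal, well separated from the tag, so I think that unlikely. If there were no sequence recognition, I would see similar, low signals throughout, with competitor suppressing nonspecific binding.

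I also wonder about saturation. Five micrograms is about 70 pmol, or roughly 0.1–1 µM in typical volumes, which could compress differences between tight sites, while washing exaggerates losses from weak ones. Both generally change the spacing rather than the order.

With the purified fusion confirmed to be fluorescent, I expect your ranking to follow the true order closely. Near-equal variants may tie or swap, and very weak ones may merge at background. I would report the values as relative binding rather than affinity ratios.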